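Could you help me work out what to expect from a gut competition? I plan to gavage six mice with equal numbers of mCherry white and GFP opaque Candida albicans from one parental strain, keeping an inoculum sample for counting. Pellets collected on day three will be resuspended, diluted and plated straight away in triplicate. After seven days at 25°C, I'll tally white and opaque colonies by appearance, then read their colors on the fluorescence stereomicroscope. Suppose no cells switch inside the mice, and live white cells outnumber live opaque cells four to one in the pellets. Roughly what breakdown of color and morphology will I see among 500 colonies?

Fluorescence tells you which population a colony came from, while morphology tells you its state as it grew. Could unequal plating efficiency or switching on the agar distort the counts? To turn 4:1 into even 5:1, opaque cells would have to form colonies about 20% less efficiently than white cells. Both types grow well on standard medium, yours share a parent, and you are plating immediately, so there is little reason to expect that. Plating your inoculum would also reveal any large intrinsic difference.

Both states are stable at 25°C in air, with spontaneous switching typically on the order of one per thousand divisions or less. Most switches during colony growth give a sector in an otherwise recognizable colony, and the fluorescent label stays the same. Sampling noise will be larger, at roughly 18 colonies either way for a 95% range.

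Expect about 400 red colonies with white morphology and 100 green colonies with opaque morphology, with few or no red opaque or green white colonies and perhaps an occasional sectored one.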